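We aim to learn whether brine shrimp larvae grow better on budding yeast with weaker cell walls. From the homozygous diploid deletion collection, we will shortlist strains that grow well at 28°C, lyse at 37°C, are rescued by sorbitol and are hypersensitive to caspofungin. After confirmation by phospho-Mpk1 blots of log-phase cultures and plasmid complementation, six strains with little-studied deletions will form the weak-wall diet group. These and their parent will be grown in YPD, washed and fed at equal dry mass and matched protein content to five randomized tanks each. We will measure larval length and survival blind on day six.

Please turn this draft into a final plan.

The feeding trial itself looks sound. Equal dry mass and matched protein address the simplest nutritional differences, washing removes spent medium, and randomized tanks with blind scoring protect the comparison. Secondary mutations are a familiar worry in the deletion collection, but your complementation should tie each phenotype to its gene.

My concern is whether the yeast will have weak walls when the larvae eat it. Lysis at 37°C, sorbitol rescue and caspofungin sensitivity show that a strain copes badly with stress. A mutant defective in signaling or repair could meet all three criteria and still build a normal wall in YPD at 28°C. Requiring good growth at that temperature may even favor such strains, and with little-studied genes you have no known function to guide you.

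The phospho-Mpk1 blots do not close this gap. They report pathway activity, and an active pathway can drive compensatory deposition of chitin and wall proteins, potentially making cells harder to digest. They also describe log-phase cells, whereas the draft leaves the feed's harvest stage open, and walls toughen as cultures approach stationary phase. Complementation would restore the screening phenotypes in any of these cases. I cannot say how many strains are affected, but you risk concluding that wall weakness does not help larvae without ever having fed them weak-walled yeast.

For the final plan, I would keep the screen and confirmation, then harvest all feed at one fixed log-phase density at 28°C. Before choosing the six, test washed cells prepared exactly as feed in a Zymolyase lysis time course, using three independent cultures, the parent and no-enzyme controls. This is an imperfect stand-in for the larval gut, but it tests the wall directly. Admit only strains that reproducibly lyse faster than the parent, even if fewer than six qualify, and run the tanks as drafted.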